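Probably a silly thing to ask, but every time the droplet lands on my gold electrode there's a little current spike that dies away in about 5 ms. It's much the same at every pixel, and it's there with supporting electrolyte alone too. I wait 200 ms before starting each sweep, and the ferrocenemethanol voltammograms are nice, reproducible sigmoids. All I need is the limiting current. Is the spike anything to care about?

No, that's what a normal landing looks like. When the meniscus touches the gold, the newly wetted area has to charge its double layer, which gives a brief current spike. Seeing it with supporting electrolyte alone, and at much the same size everywhere, fits that nicely.

Your 200 ms wait is about forty times longer than the spike lasts, so it won't affect the limiting current. Keep your settings, average over a fixed potential window on the plateau, and subtract the baseline extrapolated from before the wave.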